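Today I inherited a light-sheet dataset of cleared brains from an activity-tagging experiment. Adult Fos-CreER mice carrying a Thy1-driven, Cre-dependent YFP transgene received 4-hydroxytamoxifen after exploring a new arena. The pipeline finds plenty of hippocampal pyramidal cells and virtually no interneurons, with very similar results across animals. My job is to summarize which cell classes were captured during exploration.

The Thy1 promoter catches my eye. Thy1 transgenes often express in only some neuronal classes, depending on the insertion. Interneurons could have switched on Fos, recombined and still made no YFP. That would happen in every brain, so the tidy replication does not reassure me.

I first need to see whether this line can display hippocampal interneurons at all. I will cross it to an established interneuron Cre driver and use our usual clearing, imaging and detection settings. If cells are scarce where they ought to be plentiful, their absence after exploration says nothing about tagging.

I also want the arena experiment repeated with a broadly expressed, directly Cre-dependent nuclear reporter at ROSA26. The Fos driver, dose and injection timing must stay the same. If marker-confirmed interneurons appear, I will conclude that the driver captures them and YFP probably missed them. If they stay rare with a reporter proven to show them, I can call the tagging selective.

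Today's summary will say that this reporter detected pyramidal cells and that interneuron capture remains unresolved.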